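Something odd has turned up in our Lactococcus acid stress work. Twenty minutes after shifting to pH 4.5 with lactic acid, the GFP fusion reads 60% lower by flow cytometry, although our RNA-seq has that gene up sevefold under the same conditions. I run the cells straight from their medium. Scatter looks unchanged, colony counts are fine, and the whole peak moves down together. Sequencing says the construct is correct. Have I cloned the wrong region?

Probably not. Lactic acid enters the cells and lowers their internal pH, which quenches GFP, especially EGFP-type variants. That fits the whole peak shifting down in healthy cells.

Wash an aliquot into PBS or phosphate buffer at pH 7.2 to 7.4, with chloramphenicol to block new synthesis, and treat the control identically. Recovery within minutes confirms quenching. A constitutive GFP strain should show the same dip in acid.

Twenty minutes is also early, because GFP must be translated and then mature, which needs oxygen. Sample at 30, 60 and 120 minutes, and aerate the washed cells for about an hour before reading.

If there is still no induction, measure gfp mRNA by RT-qPCR. A rise points to poor translation in acid, and only a flat result would make me revisit the cloned region.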